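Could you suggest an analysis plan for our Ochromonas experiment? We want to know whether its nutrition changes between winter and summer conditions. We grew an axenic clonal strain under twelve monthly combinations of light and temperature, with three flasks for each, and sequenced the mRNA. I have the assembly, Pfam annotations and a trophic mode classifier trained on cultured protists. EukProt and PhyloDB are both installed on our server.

Go ahead with the usual analysis. Build each flask's Pfam expression profile, keep the model's features, fill missing ones with zeros and apply the training scaler. Classify the profiles that meet the completeness rule, then compare conditions across replicates.

Database choice matters when a species' transcripts must be picked out of a mixed community, because reference gaps then resemble silent genes and can reverse a call. Your flasks hold one axenic strain, so there is no binning to repeat with another database. Report the modes as predictions until feeding is measured.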